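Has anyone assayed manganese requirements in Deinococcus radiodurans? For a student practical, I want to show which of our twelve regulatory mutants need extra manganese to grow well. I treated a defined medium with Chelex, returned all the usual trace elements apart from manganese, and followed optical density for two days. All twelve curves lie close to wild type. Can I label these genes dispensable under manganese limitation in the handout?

Overlapping curves arise when the genes are dispensable, but also when another metal relieves the shortage. Just 1 µM iron can hide a manganese-sensitive mutant, and you supplied iron. The evidence comes from another species, so check yours. Preculture and assay without manganese, iron or zinc, then add each individually at 1 µM. If wild type barely grows, use the smallest workable supplement. Keep mutants that lag unsupplemented and recover with manganese, including those iron also rescues. Before calling them manganese-specific, verify that calprotectin produces the defect while its variant unable to bind manganese does not.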